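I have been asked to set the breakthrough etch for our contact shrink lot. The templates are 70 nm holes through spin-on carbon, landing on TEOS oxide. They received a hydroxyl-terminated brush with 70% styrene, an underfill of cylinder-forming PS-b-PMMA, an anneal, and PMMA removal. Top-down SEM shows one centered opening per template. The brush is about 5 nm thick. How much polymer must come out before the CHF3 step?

My first thought is 5 nm, but that assumes the cylinder reached the floor. This brush can make carbon PS-wetting while leaving TEOS PMMA-wetting. The floor then collects its own PMMA layer, the attached PS blocks pile up above it, and the cylinder ends on a PS plug. That could mean tens of nanometers of polymer, untouched by acetic acid and invisible from above.

I therefore need a TEM cross section of a developed hole before choosing a time. Alongside it, I'll anneal lamellar PS-b-PMMA, 1.25 periods thick, on carbon and TEOS coupons, both brushed and bare. With PS at the free surface, islands mean PS wetting and holes mean PMMA wetting. Bare oxide is my PMMA-wetting reference. Islands on brushed carbon with holes on brushed TEOS would predict the plug.

The directional oxygen time will be the measured residue divided by the in-hole etch rate, plus overetch, provided enough mask survives. After CHF3, I'll strip a wafer and confirm that the oxide holes are open and on size.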